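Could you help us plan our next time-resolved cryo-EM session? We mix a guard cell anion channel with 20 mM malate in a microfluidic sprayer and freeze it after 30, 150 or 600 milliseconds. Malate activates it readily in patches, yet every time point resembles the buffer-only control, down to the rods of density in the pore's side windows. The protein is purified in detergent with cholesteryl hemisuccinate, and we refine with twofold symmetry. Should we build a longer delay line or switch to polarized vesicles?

Change the purification first. Every time point contains cholesteryl hemisuccinate (CHS), whose sterol can wedge into those windows while its succinate engages the arginines that bind malate. This appears to hold channels in lipid-plugged states. CHS concentrates in micelles, so neither a longer delay nor excess malate guarantees displacement.

1. Reopen your maps and look for sterols with head groups touching the likely malate-binding residues. Malate elsewhere in the pore would not rule out competition.

2. Make a batch with no CHS from solubilization onward. This is the decisive step. Try dodecyl maltoside extraction followed by exchange into lauryl maltose neopentyl glycol (LMNG), keeping other conditions matched to your CHS sample. Freeze ordinary grids with and without malate, so you can separate the ligand's effect from that of removing CHS.

3. Drop the twofold symmetry and classify on the pore and windows, giving every dataset equal effort. Symmetry smears asymmetric lipids. Compare pore contents and side chains, since plugged and unplugged backbones may differ by only about 1 Å RMSD.

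4. Assign the leftover densities. Tails of 16–18 carbons suggest phospholipid, whereas LMNG tails have about ten. Lipid extraction and tandem mass spectrometry can establish what is present, though not where it sits.

5. Calculate pore radii with the lipids included and then deleted, to distinguish a plug from a protein constriction. Bare chloride requires about 1.8 Å.

6. Mutate the proposed contacts and record by patch clamp. Simulate permeation under voltage too, because a wide pore may need further movement to conduct.

Resume spraying once you have distinct endpoints. Until then, report only that no malate-dependent change was detected with CHS present. The competition is inferred from overlapping sites in a single channel, and lipid gating in native membranes is unproven. If omitting CHS changes nothing, try your vesicles.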